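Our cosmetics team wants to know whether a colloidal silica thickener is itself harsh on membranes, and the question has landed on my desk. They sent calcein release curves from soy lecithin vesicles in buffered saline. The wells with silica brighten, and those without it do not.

I cannot blame silica alone yet. Citrate-stabilised gold can make phosphocholine vesicles leak in saline while leaving them sealed in low salt, and a salt-only control misses that partnership. Silica may differ, so I will check.

I will test one vesicle batch in NaCl and in sucrose, each with and without silica, keeping dose, buffer and pH constant and matching the internal osmolarity. Against each medium's own blank, release only in NaCl means salt-dependent leakage. Release in both means added salt is not needed.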